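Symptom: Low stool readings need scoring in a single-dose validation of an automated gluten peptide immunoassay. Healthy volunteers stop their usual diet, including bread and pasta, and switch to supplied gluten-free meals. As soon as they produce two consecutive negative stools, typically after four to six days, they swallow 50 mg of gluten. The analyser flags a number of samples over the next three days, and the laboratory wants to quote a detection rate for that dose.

The last ordinary meal came only days before the capsule. A normal diet supplies grams of gluten, so it counts as an earlier, much larger dose. Its peptides can reappear after a run of negative stools, a week or more later, at concentrations typical of 50 mg. Neither the entry rule nor a higher cutoff reliably separates the sources, and counting every flag risks overstating detection.

To handle the existing data, proceed as follows.

1. Calculate each positive's delay from both the last ordinary meal and the capsule.

2. Apply windows of 0.5 to at least 8 days for the diet and 0.5–3 days for the capsule. These come from limited evidence on encapsulated gluten. Food and your analyser may behave differently, so do not treat day 9 as safely clear.

3. Credit the capsule only when its window alone fits. Label volunteers whose only positives fit both "indeterminate, possible carryover", whatever negatives came between. Explain that the capsule fits the timing but late dietary excretion remains possible.

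4. Quote two rates, one treating these volunteers as detected and one as undetected. If the windows overlap for everybody, say that the validation cannot isolate the capsule.

To repair the protocol, make these changes.

5. Extend the gluten-free period beyond a week while still requiring negative stools. This is the most useful change. A fortnight is a prudent choice, although it has not been validated.

6. Collect and homogenise every stool, and run two or more aliquots. Add urine tests to flag dietary lapses, accepting that small ones may escape.

7. Include volunteers who follow the same diet change, entry rule and sampling but receive no gluten capsule. With their positive fraction as c and the dosed group's as q, estimate true detection as p = (q − c)/(1 − c). This assumes independent sources and cannot tell you which caused a particular person's result.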